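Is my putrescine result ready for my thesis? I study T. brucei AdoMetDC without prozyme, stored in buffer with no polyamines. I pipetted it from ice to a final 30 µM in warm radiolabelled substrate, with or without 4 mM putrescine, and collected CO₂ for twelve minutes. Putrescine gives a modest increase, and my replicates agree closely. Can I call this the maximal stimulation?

Not yet, because your figure may well be too low. Plenty of putrescine does not guarantee a quick response, and this enzyme reportedly reaches full stimulation after two hours at 37°C, with no change in its basal rate. Repeat the experiment, warming the enzyme for that long in closed tubes with and without putrescine. Add substrate last, then recalculate the ratio after subtracting blanks. The size of your shortfall is unknown, so try shorter and longer waits too, confirming that stimulation levels off and the control holds steady.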